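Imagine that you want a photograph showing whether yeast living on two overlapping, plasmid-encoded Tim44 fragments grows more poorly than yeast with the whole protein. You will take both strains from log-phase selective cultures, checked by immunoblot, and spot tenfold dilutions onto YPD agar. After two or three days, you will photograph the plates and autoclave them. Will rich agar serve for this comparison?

Yes, it will, and you should do the ordinary spot test. Some of you may hesitate, because you remember that full-length Tim44 can reappear in a split strain after just one night in nonselective medium. The cells need the protein's function, and they will accept it from an intact copy. That matters when you propagate the strain, for example when you expand it for a mitochondrial preparation. For that job, you select for both markers throughout and blot each preparation against a full-length control.

Now look at where these plates are going. They go under the camera and then into the autoclave. No cell from them will start another culture, and your starting cells have already been checked. Rich plates still reveal the split Tim44 growth defect in an endpoint test of two to three days. That holds whether the intact protein in other cultures comes from recombination or from a few stray wild-type cells.

So match the cell densities, spot the two dilution series side by side on YPD, take your photograph and dispose of the plates.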